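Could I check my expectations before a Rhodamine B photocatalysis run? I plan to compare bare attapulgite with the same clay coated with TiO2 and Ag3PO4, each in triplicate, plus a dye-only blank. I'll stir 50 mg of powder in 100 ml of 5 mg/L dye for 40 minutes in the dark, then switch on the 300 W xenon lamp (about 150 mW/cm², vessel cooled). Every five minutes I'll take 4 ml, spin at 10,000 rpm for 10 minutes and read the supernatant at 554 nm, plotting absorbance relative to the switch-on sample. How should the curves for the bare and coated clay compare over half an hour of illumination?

Let's follow the dye. We start with 0.5 mg on 50 mg of powder, at most 10 mg/g. Attapulgite can bind an appreciable share of that, and bound dye leaves with the pellet, so could adsorption mimic degradation? It would have to continue substantially after switch-on. Forty minutes of stirring should complete most uptake on this fine powder, and our normalisation removes that loss, leaving probably a modest drift. The two powders may leave different starting concentrations, so we should keep the raw switch-on absorbances.

Under the lamp, bare clay has little photocatalytic activity, and direct bleaching is slow, as our blank should show. Ag3PO4 absorbs blue light and oxidises this dye readily, with TiO2 contributing under any UV. As dye is destroyed, some adsorbed dye returns to solution and reacts too. Some becomes de-ethylated products absorbing nearer 500 nm, so we are measuring loss of the parent colour, which needn't mean mineralisation.

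Next we withdraw samples, 28 ml in all, but powder and liquid leave together, so their ratio holds. Photochemistry essentially stops away from the lamp. The spin should clear nearly all the clay, and leftover fines would matter only near zero absorbance.

We should therefore see clearly separated curves. Bare clay should stay near the blank or slightly below, roughly 0.85 to 1 at 30 minutes. Coated clay should fall steeply, probably losing most of its colour within 10 to 20 minutes and finishing near baseline. That gap can reasonably be read as photocatalysis.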